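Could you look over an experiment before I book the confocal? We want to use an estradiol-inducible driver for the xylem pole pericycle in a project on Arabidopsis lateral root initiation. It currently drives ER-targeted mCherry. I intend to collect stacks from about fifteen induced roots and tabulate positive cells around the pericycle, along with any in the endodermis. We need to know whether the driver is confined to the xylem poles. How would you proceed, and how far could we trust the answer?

Most people would first threshold the red channel and count everything above background. That risks making your driver look too broad. With this kind of induction, neighbors of the source cells acquire a weak nuclear and cytoplasmic halo that fades with distance. Free mCherry probably moves between cells, although that is unconfirmed, and how free protein would arise is unsettled.

1. Put ER-targeted CFP under the same inducible promoter, and use it to define the boundary. This is the most important change, since CFP is detected only in source cells even while mCherry forms a halo.
2. Induce with 10 μM β-estradiol for 24 hours. Select a line with clear CFP at the xylem poles, because some lines induce mCherry without detectable CFP.
3. Image wild-type roots at identical settings, and treat matching signal as background. Take care near the meristem, where CFP-channel autofluorescence can hide faint signal.
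4. Count only cells with a clear ER network or ring around the nucleus. An endodermal cell that meets this standard counts, however unwelcome it is.
5. If you must use the existing line, take thin sections through the nuclei of dim cells at increasing distances from the poles. Expose for those cells, and exclude any that match wild type. Accept clear ER signal even with some nuclear signal, allowing for protein inherited through division. Leave cells with only diffuse nuclear and cytoplasmic signal unassigned. This reveals a halo without identifying its cause.

Is this sure to give the true boundary? No. The two reporters may differ in sensitivity, and neither a blank CFP channel nor the mCherry check excludes very weak expression. You will get a defensible boundary of detectable expression. Make the CFP line, and report the domain as the cells with clear ER signal above wild type.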